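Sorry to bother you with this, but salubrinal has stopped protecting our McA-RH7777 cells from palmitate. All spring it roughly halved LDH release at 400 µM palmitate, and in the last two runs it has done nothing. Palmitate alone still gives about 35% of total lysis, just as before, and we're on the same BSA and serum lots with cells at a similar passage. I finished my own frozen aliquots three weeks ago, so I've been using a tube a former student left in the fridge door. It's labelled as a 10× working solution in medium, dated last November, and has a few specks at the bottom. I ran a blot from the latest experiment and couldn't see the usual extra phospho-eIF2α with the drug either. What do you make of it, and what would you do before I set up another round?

The inherited tube is almost certainly the problem. Salubrinal is poorly soluble in water and shouldn't be trusted after months in medium in a fridge door. The specks could be precipitated drug, medium salts or contamination, and I'd discard it whichever they are. The timing fits, palmitate toxicity is unchanged, and the missing phospho-eIF2α increase suggests the cells aren't getting active drug.

Before another full round, I'd do the following:

- Make a fresh stock from powder at about 20 mM in anhydrous DMSO, or match your spring stock. Check that it dissolves completely, then freeze single-use aliquots at −20 or −80 °C, protected from light.
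- Dilute it into warm medium on the day, mixing immediately, and check under the microscope for crystals. Skip the 10× intermediate in medium, where it is more likely to precipitate. Match DMSO across wells, ideally at 0.25% or less.
- Run a small pilot with BSA and 400 µM palmitate, each with and without fresh salubrinal, using your spring dose and timing. Measure LDH and collect parallel wells for phospho-eIF2α and total eIF2α at the time point that worked before.
- Include a positive control for the blot, such as 1 µM thapsigargin for an hour, and lyse with fresh phosphatase inhibitors.

If both phosphorylation and protection return, carry on. If thapsigargin works but salubrinal still does nothing, check the dilution arithmetic, then try 10 to 75 µM from a new lot. If neither gives a signal, sort out the antibody and lysis before trusting the blot. Should phosphorylation return without protection, thaw a vial of cells from the spring and test your current culture for mycoplasma, though I doubt you'll get that far.

Mark those two runs, and anything else treated from that tube, as having used a suspect reagent. They aren't evidence against your spring results.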